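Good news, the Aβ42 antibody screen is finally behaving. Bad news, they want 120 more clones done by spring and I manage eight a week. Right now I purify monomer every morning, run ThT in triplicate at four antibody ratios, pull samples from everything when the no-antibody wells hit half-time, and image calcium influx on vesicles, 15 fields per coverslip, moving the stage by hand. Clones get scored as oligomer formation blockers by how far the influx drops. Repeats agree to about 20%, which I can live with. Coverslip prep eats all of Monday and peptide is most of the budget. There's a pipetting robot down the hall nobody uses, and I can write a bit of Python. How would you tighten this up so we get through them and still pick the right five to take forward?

I'd screen by ThT and image only a shortlist. I'd also change the scoring, because influx at the control's half-time can drop when a clone merely delays the oligomer peak or masks existing oligomers.

1. Run all clones at one substoichiometric ratio that separated your earlier clones, in duplicate, unseeded and with about 2% seeds. Seeding bypasses primary nucleation, helping reveal inhibitors of secondary nucleation, the main oligomer source by number. Include isotype and reference antibodies on each plate.
2. Let the robot dispense antibodies into low-binding 384-well plates, then add monomer by multichannel to 20 to 30 µL. One prep can serve dozens of clones. Validate with eight you've already tested.
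3. Take the best 20 through four ratios, adding 30% seeds separately to flag elongation blockers, which can increase oligomers.
4. Image about ten, plus a few ThT negatives, in unseeded reactions at 0.5, 1 and 1.5 times each reaction's own half-time. Test masking by adding antibody to control samples just before imaging. Suspect it especially if a secondary nucleation blocker abolishes even lag-phase influx, since the most strongly permeabilising oligomers appear to come mainly from primary nucleation and should still form.
5. Choose five on integrated influx across three preps, favouring reductions beyond masking alone. Compare large and small influx events separately if you can, since a clone could mask one population and block formation of the other. Treat gaps under 20% as ties.

Batch-prepare coverslips with multiwell gaskets, storing them dry and vacuum-sealed at −20 °C if PEGylated. Script vesicle counting and, if the stage is motorised, acquisition with Pycro-Manager. Otherwise, check whether eight fields reproduce your old rankings.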